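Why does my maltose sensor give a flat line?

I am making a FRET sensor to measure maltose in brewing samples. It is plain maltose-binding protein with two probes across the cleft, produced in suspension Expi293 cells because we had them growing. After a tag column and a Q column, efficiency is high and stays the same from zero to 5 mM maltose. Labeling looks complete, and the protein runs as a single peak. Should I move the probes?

Best answer: Flat, high readings arise when the cleft has closed before the titration begins. In mammalian cells, this protein seems to pick up something, possibly glycogen, and keep it through the columns. Micromolar maltose would rinse away easily, but another ligand need not. Your zero is probably the top of your curve, and relocating probes would not open the protein.

Make the W340A mutant, which has a weaker pocket, and repeat the titration out to at least 10 mM. Expect half saturation around 280 µM instead of 2 µM. From [L]/(Kd + [L]), 10 mM is about 97% saturating, so use it as your upper calibration point. Trust the zero once you see a plateauing rise of about the size the structures predict.

Nobody should treat the culprit as established, since it has not been identified. For a further check, label behind the hinge, where maltose should lower FRET in working protein. If you need native sensitivity, try bacterial expression or refolding, and demand the same response.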